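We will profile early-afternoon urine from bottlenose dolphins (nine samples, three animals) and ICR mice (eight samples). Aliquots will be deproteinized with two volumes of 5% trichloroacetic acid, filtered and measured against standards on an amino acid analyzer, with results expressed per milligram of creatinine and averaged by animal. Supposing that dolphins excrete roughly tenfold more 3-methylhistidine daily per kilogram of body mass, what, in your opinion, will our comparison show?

If this comparison misled despite good standards, the first suspect would be the denominator, since the ratio reflects daily 3-methylhistidine output divided by daily creatinine output. Erasing a tenfold difference would require dolphins to excrete ten times more creatinine per kilogram. Creatinine arises mainly through spontaneous conversion of the muscle creatine pool, at roughly 2% daily in either species, and muscle makes up a broadly comparable share of both bodies. Dolphin muscularity and a fish diet might shift output by roughly twofold, but hardly tenfold. Differences in urine concentration cancel in the ratio.

The standards would also miss conjugation. Rodents can excrete some 3-methylhistidine in acetylated form, which trichloroacetic acid precipitation does not release. If the supposed tenfold difference refers to total output, measuring only the free compound would tend to widen the gap. Hydrolysing an aliquot would show by how much.

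The comparison should therefore show clearly more 3-methylhistidine per milligram of creatinine in dolphins, by roughly an order of magnitude, probably with all three animals above the mouse range. Spot samples will not reproduce the daily factor exactly, and the excess need not mean faster muscle breakdown, because diet also supplies this compound.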